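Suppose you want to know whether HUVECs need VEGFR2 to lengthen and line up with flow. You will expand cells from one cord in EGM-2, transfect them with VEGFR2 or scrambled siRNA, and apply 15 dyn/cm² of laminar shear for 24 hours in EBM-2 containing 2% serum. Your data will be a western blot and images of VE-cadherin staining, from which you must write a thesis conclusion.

The detail that matters is that EBM-2 is the only flow medium.

**1. What would this design lead you to conclude, and why is that misleading?**

You would call VEGFR2 dispensable, because the silenced cells align and elongate in EBM-2. In M199, the same knockdown suppresses both responses. The difference remains with equal serum and no growth supplements, so it comes from the basal medium. Neither the ingredient nor the mechanism is known.

**2. How should you run the experiment?**

Seed control and silenced cells from that one donor on fibronectin at 100,000 cells/cm², and grow them in EGM-2 for 48 hours. Four hours before flow, move half the channels of each group to EBM-2 and half to M199, both containing 2% fetal bovine serum and 1% penicillin/streptomycin. Shear at 15 dyn/cm² for 24 hours.

Verify knockdown and monolayer integrity in each medium. Include Tie-2 siRNA as a positive control, since it suppresses both responses in either one, and expect a few of those cells to detach in low-serum M199.

Fit ellipses to the VE-cadherin outlines to obtain orientation and elongation. More than 500 cells from at least five fields per channel is a workable sample. For each measure, test whether the gap between knockdown and control differs between media.

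**3. What can the thesis claim?**

If the effects differ, it can claim a medium-dependent requirement. If they agree, the claim covers only the media and shear tested, and a negative result still leaves room for a role of residual protein. A phosphorylation blot cannot settle the matter, because shear triggers VEGFR2 phosphorylation even in EBM-2, where knockdown spares alignment. Plan to report both media, and use M199 for further work on the VEGFR2 phenotype.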